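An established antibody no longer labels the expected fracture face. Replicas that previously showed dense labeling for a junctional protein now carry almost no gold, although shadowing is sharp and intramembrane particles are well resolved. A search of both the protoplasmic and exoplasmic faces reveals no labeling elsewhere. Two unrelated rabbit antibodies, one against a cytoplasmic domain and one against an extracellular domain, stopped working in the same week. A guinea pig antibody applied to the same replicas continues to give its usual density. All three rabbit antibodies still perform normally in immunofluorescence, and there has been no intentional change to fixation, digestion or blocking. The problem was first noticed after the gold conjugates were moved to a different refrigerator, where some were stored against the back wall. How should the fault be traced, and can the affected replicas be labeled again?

The likeliest fault is an anti-rabbit gold conjugate that froze against the refrigerator wall. Freezing can aggregate the gold and destroy binding activity. This reagent is shared by all three failing antibodies, but is used for neither guinea pig labeling nor immunofluorescence. The affected replicas can probably be relabeled if they are still wet.

The quickest test is to incubate a replica with one rabbit primary, divide it, and compare the suspect conjugate with a new or properly stored one of the same particle size.

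- If only the replacement labels, discard the old vial. A shift from red to purple, or sediment that will not disperse, supports freezing damage, although a normal appearance does not exclude it.
- If neither labels, spot rabbit IgG on nitrocellulose, block it and apply each conjugate. Active gold should give a pink spot, though very small gold needs silver enhancement.
- If the conjugates bind the spot but fail on replicas, remake the rabbit primary dilutions and any diluent used only for those incubations.

Replicas kept in buffer should be washed, blocked for 30 minutes and incubated again with the rabbit primary overnight, since some of the original antibody may have dissociated. Follow with fresh conjugate at the established dilution, typically 1:20 to 1:50, for one to two hours at room temperature. The guinea pig label will remain, so keep the gold sizes distinct and use a conjugate cross-adsorbed against guinea pig IgG.

Replicas already dried onto grids are much poorer prospects, because drying impairs labeling and the support film may cover the protein-bearing side. Try one only if the material is irreplaceable. Relabeled replicas are suitable for localization, but density comparisons are safer with fresh ones.

Store replacement conjugates at 2 to 8°C, away from the walls and beside a minimum/maximum thermometer. Spot test the other vials from the back of the refrigerator against their target IgG before using them.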